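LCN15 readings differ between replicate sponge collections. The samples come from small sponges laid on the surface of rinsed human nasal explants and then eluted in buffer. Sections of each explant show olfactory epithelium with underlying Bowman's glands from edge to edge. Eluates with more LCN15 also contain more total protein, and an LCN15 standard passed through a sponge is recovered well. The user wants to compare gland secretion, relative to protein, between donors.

Keep the sponges and normalize as usual. In an intact nose, a cleft sponge probably picks up mostly respiratory mucus, which is why head-down lavage is preferred there. These explants are entirely olfactory, so there is no respiratory lining to contribute.

Readings that rise and fall with total protein suggest that the sponges simply absorbed different amounts of mucus. Standardize sponge size, contact time and elution volume. Divide LCN15 in µg/mL by protein in mg/mL to obtain ng/µg, confirm that replicates now agree, and compare donors using those values.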